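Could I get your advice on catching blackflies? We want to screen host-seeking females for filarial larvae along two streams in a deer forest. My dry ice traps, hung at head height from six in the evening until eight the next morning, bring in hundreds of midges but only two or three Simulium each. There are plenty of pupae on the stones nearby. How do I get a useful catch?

Run your traps in daylight. Blackflies seek hosts by day, usually peaking in the morning and late afternoon, so your schedule suits midges and misses most Simulium activity. Try dawn to dusk, with 1 to 2 kg of dry ice per trap in a vented, insulated container.

Placement is the next suspect. Lower the intakes to 0.5 to 1 m and choose open banks or woodland edges near deer paths. Blackflies also hunt by sight, so remove any bulb and add a black or dark blue target beside the carbon dioxide outlet.

To check both, run high and low traps about 50 m apart for two or three mild, calm days, swapping heights daily and emptying them every three hours. If all stay poor, look closely at the pupae. Mostly occupied cocoons may mean the main emergence is still to come, so repeat in a week or two. Rear some on damp filter paper too, as they may be bird feeders, which are often better caught in the canopy.

Your fallback is netting and aspirating flies around a person or, better, tame deer or livestock.

Keep catches cool and alive for dissection, or use 95% ethanol for PCR. Aim for a thousand or more, since infection rates are often low, and test heads separately as a better indication of infective larvae.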